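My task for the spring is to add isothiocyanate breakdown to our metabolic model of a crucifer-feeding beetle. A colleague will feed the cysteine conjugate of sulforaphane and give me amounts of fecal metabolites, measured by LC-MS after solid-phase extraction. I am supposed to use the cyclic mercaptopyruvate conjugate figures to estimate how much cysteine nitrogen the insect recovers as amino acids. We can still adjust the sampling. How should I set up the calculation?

The easy calculation credits one recovered nitrogen for each molecule of this 4-hydroxy conjugate. That assumes every molecule came from transamination, which these data cannot show. In cabbage stem flea beetle extracts, a 4-amino analogue still carries the cysteine nitrogen, and some becomes hydroxy form during solid-phase extraction. I could end up crediting our insect with nitrogen that it actually excreted. The conversion has not been quantified, so I have no correction factor, and I need to check our own samples.

I will ask for LC-MS of the extract before cleanup, together with a precursor-free diet control. On reversed phase, the analogue should come out earlier, at [M−H]− 295.025 against 296.009. If we see none, I still cannot exclude earlier conversion.

If we do see it, we will feed [¹³C₃,¹⁵N]cysteine conjugate. A four-dalton increase marks the amino form and a three-dalton increase the hydroxy form. Since both then read m/z 299, we will need their retention times. We will also reinject any amino fraction we isolate over time, to see whether hydroxy climbs while amino drops.

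Even crude-extract figures will not give me a transamination flux. Hydroxy form is already plentiful in stored, acidified crude extracts, and the share formed in the animal is unknown. Labeling will not tell me its main source either.

For that I need enzymology. We should first try tissue extracts, asking whether each product requires a keto acid or oxygen. The analogue may be made by amino-group oxidation, and I cannot dismiss that route merely because oxygen proves unnecessary.

I will enter transamination and oxidation as candidate reactions with no genes attached, and note that measured hydroxy amounts may include converted amino form. Nitrogen recovery stays undetermined in the model until assays separate the routes.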